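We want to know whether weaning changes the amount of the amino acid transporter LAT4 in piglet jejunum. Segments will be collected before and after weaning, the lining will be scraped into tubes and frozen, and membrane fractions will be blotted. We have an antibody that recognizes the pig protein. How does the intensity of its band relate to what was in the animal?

A hasty reading would mistake protein lost during collection for low expression. Band intensity is proportional to original abundance multiplied by the fraction surviving intact. Scraping probably ruptures cells amid digestive proteases, so that fraction can become uselessly small despite prompt freezing.

It follows that washing must precede cell breakage. Working at 0–4°C with protease and phosphatase inhibitors, wash opened tissue three times in calcium- and magnesium-free PBS. Rotate for 30 minutes with 2 mM EDTA, shake villi into fresh PBS, pellet, and only then lyse. This reasoning rests on limited mouse evidence, so first confirm full-length LAT4 in spare piglet tissue.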